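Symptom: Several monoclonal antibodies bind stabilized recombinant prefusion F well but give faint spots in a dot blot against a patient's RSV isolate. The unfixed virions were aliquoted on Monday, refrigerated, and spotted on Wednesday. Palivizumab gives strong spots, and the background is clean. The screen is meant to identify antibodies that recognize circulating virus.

Reporting these antibodies as poor binders could discard good candidates, because their target may have disappeared before spotting. Many RSV isolates keep worse at 4 °C than at 20 °C, and sensitive ones can lose much of their prefusion signal within a day. Palivizumab recognizes both conformations, so its spots stay strong regardless. Repeat the blot with a fresh aliquot held briefly at 20 °C, spotting the refrigerated material alongside. Cold sensitivity varies, so probe both with prefusion-specific AM22. Weaker AM22 binding to the refrigerated material, with similar palivizumab binding, points to storage damage.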